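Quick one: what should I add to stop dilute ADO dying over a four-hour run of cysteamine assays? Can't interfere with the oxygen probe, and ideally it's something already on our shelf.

Add 10% glycerol to the buffer you dilute the enzyme into. A 10 µL addition to a 1 mL chamber carries over too little to matter. Keep that volume constant, because concentrated glycerol in the reaction lowers oxygen solubility and speeds cysteamine turnover, at least with mouse ADO.

Skip BSA, the usual carrier, since it can inhibit ADO. Leave out DTT and mercaptoethanol, which consume oxygen as they oxidize, and EDTA, which can strip the iron.

Handling may help as much as any additive, since dilute protein is often lost to tube walls and the air interface. Keep the concentrated stock on ice, make a fresh working dilution each hour in a low-binding tube, and mix gently to avoid foam. Start each reaction by adding enzyme to buffer already at assay temperature. Run one enzyme-free blank with dilution buffer and cysteamine, then repeat a reference assay hourly to catch drift.

Should rates still slide, try fresh cysteamine, since neutralized stocks oxidize over an afternoon. If the enzyme really is fading despite glycerol, iron loss or oxidation is the next suspect, and the easiest way around it is to thaw small aliquots as you go.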